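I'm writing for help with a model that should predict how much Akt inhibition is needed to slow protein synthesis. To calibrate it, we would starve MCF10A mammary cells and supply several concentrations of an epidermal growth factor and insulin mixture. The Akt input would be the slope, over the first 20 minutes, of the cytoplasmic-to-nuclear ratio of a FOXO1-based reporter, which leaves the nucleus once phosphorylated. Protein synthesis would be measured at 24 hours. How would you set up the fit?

Replace the input before fitting anything. With this mixture, the reporter in starved MCF10A cells reads Akt specifically only from about one hour onward. Your model would treat the initial slope as pure Akt activity, and every predicted inhibitor effect would inherit that unsupported assignment, however good the fit looked.

Film through to the 24-hour endpoint. Include separate titrations of two Akt inhibitors, for example ipatasertib and MK2206, and mark the interval in which each suppresses the reporter response across your stimulus range. Remove the first hour at minimum, then calculate each cell's median ratio over a window inside that interval. Hours 10–24 would suit if both drugs support them, since possible saturation during the first 4–8 hours could make different concentrations look alike.

Should the model need an early term, the first thing to try is an immunoblot time course of phosphorylated Akt or its substrate PRAS40, although that gives only population averages. For the present model, fit protein synthesis against the validated late medians.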